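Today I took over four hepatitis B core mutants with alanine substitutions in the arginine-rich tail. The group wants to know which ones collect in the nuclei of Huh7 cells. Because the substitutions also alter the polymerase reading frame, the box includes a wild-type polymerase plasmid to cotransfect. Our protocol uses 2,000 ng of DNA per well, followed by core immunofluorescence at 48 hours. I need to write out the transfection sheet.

The entry that matters most is the polymerase dose. My instinct is to add plenty so that every cell is complemented, but extra polymerase tends to hold core in the cytoplasm. I could weaken the very phenotype I am looking for.

1. I will keep the polymerase-to-core mass ratio, r, below 1:5. Polymerase mass is T × r/(1 + r) for total DNA T, so my ceiling is T/6, or 333 ng. I will start at 250 ng polymerase and 1,750 ng core plasmid for wild type and all four mutants.

2. I need my own wild-type baseline across a few doses and times. Normal core can be substantially nuclear at 24–48 hours or at low expression. Every comparison will share dose, fixation time and antibody, with a Western blot to check for comparable expression. Any large envelope protein must match too, since it can also retain core.

3. The 1:5 guide rests on one construct in Huh7 cells, with no published dose-response curve, and our promoter may be stronger. Using a mutant that accumulates in nuclei, I will fix the core amount and try 0, 60, 125 and 250 ng polymerase, topping up with empty vector. If nuclear signal declines with dose, I will go lower.

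4. I will run each mutant alone, with low polymerase and, if we have one, with a core-deficient helper. I expect the most nuclear signal without helper, and I will trust shifts that point the same way throughout.

5. In three independent experiments, I will classify about 500 core-positive cells per coded sample as mainly nuclear, mainly cytoplasmic or mixed.

6. I will confirm shifts by fractionation and blotting, which may miss small ones. No mutant gets recorded as cytoplasmic unless it stays so without added polymerase.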